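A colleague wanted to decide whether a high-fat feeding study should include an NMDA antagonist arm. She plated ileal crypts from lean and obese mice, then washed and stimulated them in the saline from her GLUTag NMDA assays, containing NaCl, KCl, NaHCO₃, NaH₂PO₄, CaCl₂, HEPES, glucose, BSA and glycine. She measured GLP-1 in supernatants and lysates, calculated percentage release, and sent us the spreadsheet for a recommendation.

These percentages come from dividing released hormone by itself plus whatever remains on the plate, so departing cells can mimic secretion. Her saline lacks magnesium. That unblocks NMDA receptors and suits GLUTag cells, but established crypts can detach rapidly in it despite the calcium. The evidence for this is anecdotal, so she should count crypts in marked fields before and after handling. Before deciding on the extra arm, she should repeat the assay with 1.2 mM Mg²⁺ throughout, reducing it during stimulation only if a pilot shows that attachment and secretion hold up.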